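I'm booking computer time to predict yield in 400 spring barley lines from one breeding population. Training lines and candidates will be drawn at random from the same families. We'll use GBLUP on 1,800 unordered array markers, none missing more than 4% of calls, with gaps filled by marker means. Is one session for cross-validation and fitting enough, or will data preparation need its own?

The usual concern would be candidates too distant from the training set, but random sampling from shared families takes care of that.

Your timetable also depends on putting averages in place of unknowns that will later be pooled. Done extensively, this discards information, probably small clues that would have mounted up. With up to 70% of calls absent, for example, random forest can predict traits better than means even when its masked-call R² is almost zero, and you would need time to compare imputers by trait prediction.

That loss requires a large share of the matrix to be filled in. At least 96% of each of your markers will be observed, and means are adequate in such crop panels up to about 20% missing. Book the one session, fill with means, build the relationship matrix, and cross-validate and fit as usual.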